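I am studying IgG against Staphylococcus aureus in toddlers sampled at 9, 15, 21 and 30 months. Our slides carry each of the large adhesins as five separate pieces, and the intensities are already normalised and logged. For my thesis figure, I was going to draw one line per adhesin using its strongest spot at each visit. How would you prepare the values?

Each spot collects antibodies against a different region, and those responses can mature at different times. An immunodominant piece may level off or saturate by nine months, leaving your line flat while the other four rise. It would win at every visit, so checking for a change of winner would reveal nothing.

Correlate the pieces pairwise over time within children, average those correlations, and plot each piece. This matters because nobody can assume the problem is widespread. Wherever a steady leader overshadows changing pieces, draw the mean of all five log values at each visit, keeping the leader in.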